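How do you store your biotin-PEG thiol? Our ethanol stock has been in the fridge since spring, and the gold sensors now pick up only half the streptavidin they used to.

I'd store it dry at -20 °C, desiccated, dark and ideally under argon, and make the working solution fresh. Let the vial reach room temperature before opening so that moisture doesn't condense inside. If you need a liquid stock, freeze single-use aliquots at 1 to 5 mM in degassed absolute ethanol and use them within a month or two.

Your old stock is the likeliest culprit. Thiols oxidise in solution to disulfides, which still bind gold but can give slower assembly and poorer layers. TCEP may recover some activity, but replacement is more reliable.

The other candidates are worn or contaminated gold and ageing streptavidin. To separate them, coat two new sensors, one with old thiol and one with fresh, plus a used sensor with fresh. If only the old thiol fails, discard it. If the used sensor fails, improve the cleaning or retire it. If all three are low, replace the streptavidin.

For coating, clean with UV/ozone for 10 minutes, then 5:1:1 water, 25% ammonia and 30% peroxide at 75 °C for 5 minutes in a fume hood. Rinse with water and ethanol, and immediately immerse overnight in 0.1 to 1 mM total thiol, keeping your usual biotin fraction. On QCM-D, 25 µg/mL streptavidin should give roughly -20 to -25 Hz, normalised, on a good layer.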